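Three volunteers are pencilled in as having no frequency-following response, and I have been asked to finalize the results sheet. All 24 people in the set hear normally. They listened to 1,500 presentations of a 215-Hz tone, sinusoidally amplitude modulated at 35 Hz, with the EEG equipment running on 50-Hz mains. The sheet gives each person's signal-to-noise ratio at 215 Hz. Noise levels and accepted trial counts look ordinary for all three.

The 35-Hz modulation means these people also heard 180 and 250 Hz, yet the sheet covers only the carrier. A healthy response can be detectable solely at such a sideband, so those three verdicts are premature. Mains contaminates 250 Hz, but 180 Hz is usable.

I will rescore all 24 at 180 and 215 Hz, accepting either if its power exceeds 4.05 times the mean of 20 clean adjacent bins, which corresponds to 0.025 per test. Evidence on how often this changes a verdict is thin, so I will tally sideband-only cases separately.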